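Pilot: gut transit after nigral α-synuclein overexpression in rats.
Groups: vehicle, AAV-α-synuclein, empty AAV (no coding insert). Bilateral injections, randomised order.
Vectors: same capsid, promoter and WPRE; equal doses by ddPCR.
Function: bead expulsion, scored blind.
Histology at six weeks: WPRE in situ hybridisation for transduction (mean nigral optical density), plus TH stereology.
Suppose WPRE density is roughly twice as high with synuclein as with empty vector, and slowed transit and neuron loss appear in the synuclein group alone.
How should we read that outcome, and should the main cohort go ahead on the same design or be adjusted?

A twofold WPRE difference looks at first like unequal delivery, which would raise the possibility that vector load killed the neurons. Yet the capsid and ddPCR dose match, and randomised injection order makes a systematic surgical difference unlikely. Neuron loss is also a poor explanation, since losing transduced cells should tend to lower the synuclein group's signal.

Consider what the probe actually sees, though. It mainly detects WPRE in vector RNA, and the two vectors make different RNAs. One is a translated message, while the other is a short transcript without its coding insert, which may be processed, exported and degraded differently. Equal numbers of genomes in equal numbers of cells could easily give a twofold difference in optical density. The measurement therefore cannot establish either unequal or equal transduction. Doubling the empty vector or halving the synuclein dose to match it could create a real mismatch in capsid and genome load.

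Unequal delivery does remain a risk, because ddPCR counts packaged genomes and preparations can differ in infectivity. Vector DNA in the tissue would address that without depending on transcript stability. I would inject a few rats with each preparation and measure nigral vector genomes per host genome, using ddPCR against their shared sequence, at about two weeks, before substantial neuron loss distorts the comparison.

Meanwhile, blind scoring and the unaffected vehicle and empty-vector groups make the pilot encouraging evidence that the synuclein vector causes both slowed transit and neuron loss. It does not show that one causes the other, or that no other overexpressed protein would do the same, but neither claim is needed to establish the model.

Hold the main cohort for that one DNA comparison. If genome loads are similar, proceed with the same groups and doses, using the WPRE staining to map placement and spread. If the empty vector really delivers substantially less, replace that preparation with one of comparable potency before starting.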